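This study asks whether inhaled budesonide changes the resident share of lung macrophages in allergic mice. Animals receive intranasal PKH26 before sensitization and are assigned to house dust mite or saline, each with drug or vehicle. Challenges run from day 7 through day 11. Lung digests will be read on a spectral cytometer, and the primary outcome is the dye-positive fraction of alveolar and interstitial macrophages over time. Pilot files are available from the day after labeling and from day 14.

The customary validation would confirm that dye is confined to macrophages in the first and last samples. Both can look clean, as can saline controls, even if dendritic cells carry dye during the challenge week. Spectral unmixing cannot tell how a cell obtained its dye, and labeled dendritic cells in a macrophage gate would inflate our outcome.

1. We will assess specificity in labeled, allergen-exposed mice on day 8 and on day 11 or 12, using three or four per day in both drug and vehicle arms. Labeled saline mice will run alongside them, and an undyed allergen-exposed mouse will define autofluorescence. These dates are intended to span the macrophage surge and decline. Peak uptake has not been established, so one negative date will be considered inconclusive.

2. An identical panel at every harvest will resolve dendritic cells, monocytes, eosinophils, neutrophils and both macrophage compartments. Because dendritic cells share CD11c, CD11b and MHCII with interstitial macrophages, we will separate them by CD64 and MerTK before viewing PKH26. Siglec-F will help exclude alveolar cells from the interstitial gate.

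3. We will report positive counts and positive cells divided by total cells for each gate, since falling dendritic cell numbers can make either measure misleading alone.

4. An early harvest will establish each compartment's baseline. Incomplete labeling and interstitial labeling will both be accepted and quantified. Growth in numbers at a stable fraction will suggest local proliferation, to be corroborated with Ki67. A declining fraction will suggest recruitment or dye dilution.

5. Specificity will be accepted if all non-macrophage populations remain near control levels during challenge. Negative monocytes and granulocytes alone will not suffice. If dendritic cells are positive, we will re-estimate the drug effect with stricter exclusion of them and require evidence beyond dye before claiming residency.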